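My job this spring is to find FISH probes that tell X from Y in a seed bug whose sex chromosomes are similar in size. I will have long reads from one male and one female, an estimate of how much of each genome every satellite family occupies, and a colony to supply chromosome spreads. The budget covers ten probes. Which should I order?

I could sort by male/female abundance, but longer reads don't change what that number is: a total over the whole genome. A family sitting at different places on X and Y can score 1. Shared autosomal copies dilute real differences, and an autosomal array that happens to be larger in my male could come first.

The evidence for these failures is mostly one family apiece in a ZW frog, so my slides must tell me whether they matter here. Still, the most abundant satellites do distinguish X from Y in some bugs. They belong among my candidates, even though they may be dispersed or cover every centromere.

I'll order the top-ratio family and three abundant families near 1. Each goes onto spreads from several males and females, including the sequenced pair, so I must fix their gonads before extracting DNA. I'll accept consistent X/Y differences in position or brightness.

If only the biased probe works, I'll map more biased families, starting with the most abundant in each direction. If an unbiased probe works or the leader is autosomal, I'll give a substantial share of the remaining six orders to abundant families, whatever their ratios.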